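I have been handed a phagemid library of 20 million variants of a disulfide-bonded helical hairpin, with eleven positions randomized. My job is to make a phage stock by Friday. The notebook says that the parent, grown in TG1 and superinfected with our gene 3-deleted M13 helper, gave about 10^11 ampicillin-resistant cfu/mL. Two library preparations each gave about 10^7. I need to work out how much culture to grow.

Titers like these can arise when released phagemids enter neighboring cells through F pili and spread harmful variants. That explanation is unproven, but a bigger flask would leave the poor production uncorrected, and the parent tells me little about its mutants.

I will purify the library plasmids from helper-free TG1 and electroporate them into F-negative DH5alpha already carrying the helper genome, since cells without pili cannot be superinfected. I want 60 million transformants, grown overnight at 32°C with ampicillin and kanamycin. TG1 stays for cloning, recovery and the titer that tells me whether this worked.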